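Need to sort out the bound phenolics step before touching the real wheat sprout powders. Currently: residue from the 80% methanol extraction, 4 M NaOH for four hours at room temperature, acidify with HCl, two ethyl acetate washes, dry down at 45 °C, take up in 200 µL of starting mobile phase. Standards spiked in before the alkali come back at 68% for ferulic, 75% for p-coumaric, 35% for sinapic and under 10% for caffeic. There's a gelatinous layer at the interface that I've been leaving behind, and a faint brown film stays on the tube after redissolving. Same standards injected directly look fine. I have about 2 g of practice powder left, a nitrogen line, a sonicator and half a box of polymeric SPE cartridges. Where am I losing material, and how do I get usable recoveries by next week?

Your main loss is almost certainly oxidation in the alkali, since caffeic and sinapic acids are the most susceptible. The gel and film probably account for some of the rest.

Hydrolyse 100 mg portions of residue in 4 mL of nitrogen-sparged 2 M NaOH containing 1% ascorbic acid and 10 mM EDTA, prepared fresh. Flush the headspace, cap and shake for four hours in the dark. Acidify on ice to pH 2, checking each tube.

Extract three times with ethyl acetate, adding salt and centrifuging to compact the gel. Re-extract that layer, since it traps solvent. Evaporate under nitrogen at 30 to 35 °C until just dry, sonicate in 100 µL methanol, then add 100 µL acidified water and spin. Inject less if early peaks distort.

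To locate remaining losses, spike duplicates before hydrolysis, after acidification and before drying, alongside an unspiked pair. That uses about 800 mg, leaving enough for a second round. Wheat contains plenty of bound ferulic acid, so roughly match that spike to the native amount and subtract the background.

Aim for reproducible recoveries above 80%, though caffeic may stay lower. If partitioning remains the problem, load the centrifuged, acidified hydrolysate and pellet rinse onto conditioned SPE cartridges, wash with acidified water and elute with methanol.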